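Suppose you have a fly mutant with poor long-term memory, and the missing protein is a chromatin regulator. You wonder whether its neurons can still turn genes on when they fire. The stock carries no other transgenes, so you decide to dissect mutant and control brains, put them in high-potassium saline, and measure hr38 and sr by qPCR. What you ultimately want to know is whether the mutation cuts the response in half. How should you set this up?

Give both genotypes 90 minutes in the potassium, and then lyse immediately. You may be tempted to borrow the one-hour harvest used for optogenetics and thermogenetics, but transcript levels climb more slowly when dissected fly brains are stimulated with KCl. We don't know why.

Think about what that does to your comparison. Your cycle shift is log2 of the fold change. At an hour, even normal brains give you just over one cycle for hr38 and about half a cycle for sr. A partial defect can disappear into replicate scatter, and you might wrongly declare the mutant normal. Sequencing those samples would mostly compare stress responses.

So use 85–90 mM KCl, removing as much NaCl as you add KCl. Give each genotype its own time-matched saline and freshly dissected controls. Establish that hr38 rises clearly in normal brains, and only then compare induction between genotypes.

Ninety minutes rests on limited evidence and may precede the peak. If you can, try 60, 90 and 120 minutes in your control stock first.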